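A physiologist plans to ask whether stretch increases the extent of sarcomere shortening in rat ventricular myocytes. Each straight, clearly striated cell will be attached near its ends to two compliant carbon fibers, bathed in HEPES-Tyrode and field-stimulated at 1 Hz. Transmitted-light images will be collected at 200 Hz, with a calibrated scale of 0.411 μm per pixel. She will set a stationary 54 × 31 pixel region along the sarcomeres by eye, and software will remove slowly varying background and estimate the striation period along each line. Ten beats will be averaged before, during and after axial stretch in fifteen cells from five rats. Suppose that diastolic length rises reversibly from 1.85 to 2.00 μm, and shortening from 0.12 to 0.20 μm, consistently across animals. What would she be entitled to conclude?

The analysis region stays fixed while the cell stretches and contracts beneath it, so it will not always contain exactly the same sarcomeres. At 0.411 μm per pixel it is about 22 μm long and spans eleven or twelve of them. An 8% stretch would slide the cell by roughly a few micrometres, exchanging some for their immediate neighbours. To produce the result, those neighbours would have to shorten far more than the sarcomeres they replaced, and do so consistently across cells from five rats. That is implausible in straight, clearly striated cells, where adjacent sarcomeres share much the same activation and load. Because the period is estimated over many repeats and lines, with ten beats averaged, the 0.08 μm difference is also well within the method's reach.

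She can conclude that axial stretch increases the extent of sarcomere shortening in these myocytes under her recording conditions. Raising diastolic length from 1.85 to 2.00 μm increases shortening by about two thirds, from 0.12 to 0.20 μm, or from 6.5% to 10% of diastolic length. The return of diastolic length on release indicates that the cells were not permanently distorted.

She should report paired changes, with cells nested within rats, and describe the contractions as auxotonic, since the cells shorten against compliant fibers. The response is what length-dependent activation, the cellular basis of the Frank–Starling relationship, would predict.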